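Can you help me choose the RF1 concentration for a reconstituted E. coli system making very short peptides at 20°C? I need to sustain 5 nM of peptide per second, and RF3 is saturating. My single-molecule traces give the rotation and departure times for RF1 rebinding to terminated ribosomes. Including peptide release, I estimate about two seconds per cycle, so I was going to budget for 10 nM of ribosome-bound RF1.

Building the cycle from rebinding times plus peptide release misses its longest part. Each newly terminating ribosome holds RF1 through a slow activation step before rotating, even with saturating RF3, while rebound ribosomes are already activated. At 20°C, allow about 30 s. Bound RF1 equals production rate times cycle time, so budget roughly 150 nM, plus enough free RF1 for prompt binding. Because this is a planning value, time first bindings through to departure on your own peptidyl-tRNA complexes and recalculate. Alternatively, work at 30°C, where activation takes less than a second.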